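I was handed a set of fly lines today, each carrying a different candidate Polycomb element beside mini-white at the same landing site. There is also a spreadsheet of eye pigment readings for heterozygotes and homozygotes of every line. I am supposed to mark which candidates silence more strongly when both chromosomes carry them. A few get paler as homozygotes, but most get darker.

The paler ones give me qualitative evidence of pairing-sensitive silencing. For the others, I need to know how dark they would have become with no insert. My instinct is to use twice the heterozygote value, but mini-white can overshoot that severalfold depending on where it lands. With that cutoff, I could throw away real silencers.

So my first need is the insert-free reporter at this exact site. One from another site won't do. I'll obtain or make it, then rerun the candidates beside it in both zygosities, with age and sex matched and 30 to 50 heads per extract.

My score column will be (candidate het / candidate hom) divided by (empty het / empty hom), with error from all four terms. I'll mark those clearly above 1 and flag readings close to background. I also want the raw values and empty/candidate for each zygosity, to see which drives each score.

For now, the darker lines get "undetermined". Any that eventually score near 1 will be negative at this site only.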